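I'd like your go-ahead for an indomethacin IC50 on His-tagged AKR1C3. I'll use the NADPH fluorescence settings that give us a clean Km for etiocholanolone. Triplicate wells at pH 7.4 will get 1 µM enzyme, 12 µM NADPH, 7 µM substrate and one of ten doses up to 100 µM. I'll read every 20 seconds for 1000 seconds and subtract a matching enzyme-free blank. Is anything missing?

Your Km runs never exposed the reporter to the thing you now mean to vary. When a treatment acts on the source of a signal, its effect there gets mixed into the effect you wanted. Think of yeast under blue light: the light generates peroxide but also bleaches the red peroxide sensor, so the trace sinks when it ought to climb.

In your wells, indomethacin dims NADPH fluorescence. Etiocholanolone turns over slowly, especially below Km, and inhibition leaves even less slope to detect. In this system the blanks can decline faster than the reactions, particularly at high doses. You risk negative activities alongside others far above 100%, with no trustworthy midpoint.

Please change the readout first, because a clean Km doesn't qualify this assay for an IC50. An NADPH standard curve at every dose would only rescale the negative rates, and there's little room for more enzyme when it already approaches the IC50. Confirm linear product formation in a pilot, then stop each reaction at 1000 seconds with 200 µL cold acetonitrile. Add methyltestosterone as internal standard, spin out the protein, extract with tert-butyl methyl ether and derivatise for GC-MS. Quantify the diol against authentic product, and fit activity as a percentage of your solvent-only control.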